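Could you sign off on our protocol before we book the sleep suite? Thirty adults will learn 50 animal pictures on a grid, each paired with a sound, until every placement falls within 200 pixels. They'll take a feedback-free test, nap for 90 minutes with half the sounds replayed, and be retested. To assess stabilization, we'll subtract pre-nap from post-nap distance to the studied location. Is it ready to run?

One combination needs attention: you accept approximate learning, then measure forgetting from the exact answer. People trained that way retain their own approximations. Subtracting two distances from the answer tells you how much farther away they are, which can be far less than how much they have moved.

On your grid, a picture placed 80 pixels off could shift 40 sideways during the nap and finish 89 off. You would record nine pixels of forgetting. Since an animal sound contains no location, it probably reactivates the participant's approximation. It could prevent that entire shift and still appear nearly useless in your analysis.

The sessions can stay as they are, but please amend the scoring before you book. Save x and y at both tests, and define drift as sqrt((x2 − x1)² + (y2 − y1)²), where 1 is the pre-nap placement and 2 the post-nap placement. Register it as the primary measure of stabilization. Exclude pictures whose pre-nap error exceeds that participant's mean by over two standard deviations, and match the remaining sets on that error.

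Specify a pooled check, made before any cueing comparison, that mean drift is under mean post-nap error for most participants, with error taking over if it fails. Then test each person's uncued minus cued drift against zero across the group, and report distance from the studied location whichever way that comes out.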